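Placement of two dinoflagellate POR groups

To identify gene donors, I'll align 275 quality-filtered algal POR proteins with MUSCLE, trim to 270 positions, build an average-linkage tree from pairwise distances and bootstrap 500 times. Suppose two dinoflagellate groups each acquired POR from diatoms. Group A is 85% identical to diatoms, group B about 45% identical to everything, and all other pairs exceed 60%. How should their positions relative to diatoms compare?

Let's follow the signal of diatom ancestry from the genes to the tree. Both groups start with a diatom sequence. Group A has kept most of that resemblance, while in B substitutions have overwritten much of it. Since B is further from its own donor than the other algae are from one another, it must have evolved much faster.

Next we align and trim. Could misalignment or discarded columns lose B's signal? We may lose a few informative sites, but proteins at 45% identity generally align well across a conserved core, and 270 positions keep most of POR. Errors would have to cost roughly 40 matching positions to explain the gap between 45% and 60%, which is unlikely.

Then we reduce each pair to one distance, leaving behind the information about which particular derived residues B still shares with diatoms. Uncorrected, A is 0.15 from diatoms, other pairs are below 0.40, and B is about 0.55 from everything. Average linkage joins the closest clusters first, which reflects ancestry only if rates are roughly equal. Every average among the other sequences stays below 0.40, so they all merge before B can join. Correcting for multiple substitutions stretches these distances but preserves their order.

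Finally, we bootstrap. The sampling error on each distance is roughly 0.03, against a gap of at least 0.15, so nearly every replicate will repeat the same misplacement.

We should therefore see A within or beside the diatoms, and B at the base of the tree, outside all the other sequences, probably with strong support, even though both came from diatoms. B's position would reflect its rate and would not indicate an older origin or a different donor. To identify donors, we should use maximum likelihood or Bayesian inference with unconstrained branch lengths and a site-heterogeneous model, checking for long-branch attraction and accepting that B may remain unresolved.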